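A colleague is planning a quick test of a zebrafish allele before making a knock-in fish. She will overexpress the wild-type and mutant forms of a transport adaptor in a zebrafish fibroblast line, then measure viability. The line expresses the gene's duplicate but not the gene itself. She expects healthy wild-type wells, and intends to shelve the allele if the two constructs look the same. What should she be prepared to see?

She may get healthy wild-type wells, but she should be prepared for both constructs to kill. That happens with JIP3 in human HeLa cells, where wild-type toxicity depends on the paralog JIP4 and masks a harmful variant. Whether her fish proteins behave this way is unknown, but the expressed duplicate makes her shelving rule risky.

She should add empty vector and blot for the duplicate's protein. If wild type resembles vector and the mutant clearly kills at matched expression, the simple test is enough.

If wild type is toxic, she should repeat all three plasmids with control and paralog knockdown, normalize each to its own vector control, and verify depletion and equal construct levels. Two lower plasmid doses are also worth trying, although they are an unproven substitute.

Relief of wild type alone, reproduced with a second siRNA, would support a toxic gain of function. If the constructs respond alike or knockdown harms vector cells, she should keep the allele and test it at inducible or endogenous expression.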